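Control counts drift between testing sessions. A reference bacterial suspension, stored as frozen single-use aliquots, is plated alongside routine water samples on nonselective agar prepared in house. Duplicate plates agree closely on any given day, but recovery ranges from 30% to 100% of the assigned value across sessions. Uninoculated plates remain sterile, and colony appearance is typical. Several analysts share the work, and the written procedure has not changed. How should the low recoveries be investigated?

My best bet is variation in how the aliquots are thawed and handled. Close duplicates point to something shared within a session, so start by sorting past recoveries by analyst, agar batch, plate age and date, and watching each analyst work. An unchanged procedure still leaves room for different habits.

I would consider the causes in this order:

- Thawing, holding or mixing may differ. Standardise the thaw (the supplier's method, or a water bath until just melted), vortex for 10 to 15 seconds and plate within 15 minutes. Use buffered or peptone saline diluent, since freeze-injured cells survive poorly in plain water.
- The agar may vary. Overheating, incorrect pH or overdrying can reduce recovery while colonies look normal, so check each batch against an accepted one. For pour plates, suspect hot agar first and temper it to 44 to 46 °C, measured in a dummy bottle. Autoclaving and light can also generate peroxide, which may stop isolated cells of some strains from growing, so store plates cold and dark.
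- The aliquots may differ. A decline over time suggests storage losses, while a pattern by fill order suggests poor mixing during dispensing. Replace affected stock and store it at minus 70 °C or colder, away from the door.
- Volumes or incubation may be off. Check pipettes and dilution blanks by weight, log incubator temperature and read plates at a fixed time.

The quickest way to separate these is one crossed experiment. Have each analyst thaw three aliquots and plate each in duplicate on both in-house and commercial agar. Have everyone also plate one shared, freshly thawed suspension. Low counts on your agar implicate the medium. Analyst differences confined to their own vials implicate thawing or holding, whereas differences with the shared suspension implicate dilution, plating or counting. Large scatter among everyone's vials points to the stock.

If the medium is implicated or both agars give low counts, pour one batch with and without filter-sterilised catalase (100 U/mL, added at 45 to 50 °C). Better recovery with catalase points to peroxide.

If the cause is still unclear, run a fresh certified reference alongside yours for several sessions, and check that the assigned value was obtained by a comparable method. Also review the water results from low sessions, because an agar or plating fault could have lowered those too.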